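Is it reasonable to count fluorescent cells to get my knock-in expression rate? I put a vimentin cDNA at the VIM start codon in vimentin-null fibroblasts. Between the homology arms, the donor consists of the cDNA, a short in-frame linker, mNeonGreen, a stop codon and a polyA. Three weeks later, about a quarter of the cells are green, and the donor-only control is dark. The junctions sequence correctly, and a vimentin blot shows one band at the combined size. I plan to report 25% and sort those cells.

**Best answer:** Yes, that is reasonable. Gate on live single cells, set the threshold with your unedited and donor-only controls, and report the green fraction as the fraction expressing tagged vimentin.

Reporter counts can mislead when the fluorescent protein has its own promoter just downstream of a promoterless cDNA. In that arrangement the reporter can be bright while the cDNA yields almost nothing, possibly because the added promoter suppresses the native one despite an intervening polyA. The usual remedy is to drop the internal promoter and put both coding sequences in one reading frame, typically with a 2A peptide.

Your donor already has a single reading frame and no promoter of its own. The mNeonGreen is part of the vimentin polypeptide, so the fluorescence comes from the very protein you want to count. The single band at the combined size agrees with that, and the dark donor-only sample argues against expression from unintegrated DNA.

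You have no reason to redesign the donor or adjust the percentage. Report about 25% and go ahead with the sort.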